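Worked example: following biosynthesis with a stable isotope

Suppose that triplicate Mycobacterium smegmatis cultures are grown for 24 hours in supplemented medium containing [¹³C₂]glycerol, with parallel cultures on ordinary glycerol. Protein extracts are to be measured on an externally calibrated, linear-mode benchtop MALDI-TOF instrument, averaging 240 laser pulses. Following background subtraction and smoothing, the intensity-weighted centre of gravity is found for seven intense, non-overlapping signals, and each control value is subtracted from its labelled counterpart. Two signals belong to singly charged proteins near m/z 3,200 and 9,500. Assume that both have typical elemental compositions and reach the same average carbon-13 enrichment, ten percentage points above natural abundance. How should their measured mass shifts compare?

Let's start with what the label does. Each carbon-13 substitution adds about 1.003 Da, so the mean shift is the carbon count times the increase in enrichment times 1.003. Glycerol delivers carbons in labelled pairs, and unlabelled supplements dilute them, but pairing only changes the envelope's shape, and dilution is already included in our stated enrichment.

Does it matter that the instrument blurs the isotope peaks together? The centre of gravity of an envelope is its average mass, and symmetric broadening or smoothing preserves that. Any consistent peak asymmetry or calibration offset largely cancels when we subtract the control. Drift between spots of a few hundred parts per million would contribute roughly 1 Da for the small protein and 3 Da for the large one, well below the expected shifts.

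What else might the preparation and processing do? Matrix, salts and extraction acid can add adducts, while background subtraction can trim the wings of a broadened peak. These would have to move the labelled and control centres differently by many daltons to alter our comparison. With intense, separate signals and windows covering each whole envelope, that is unlikely.

Typical proteins contain roughly 44 carbons per 1,000 Da, giving us about 140 and 420 carbons. We therefore expect shifts of roughly 14 Da at m/z 3,200 and 42 Da at m/z 9,500. The larger protein shifts about three times as far, while both move by about 0.44% of their mass, as equal enrichment requires.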